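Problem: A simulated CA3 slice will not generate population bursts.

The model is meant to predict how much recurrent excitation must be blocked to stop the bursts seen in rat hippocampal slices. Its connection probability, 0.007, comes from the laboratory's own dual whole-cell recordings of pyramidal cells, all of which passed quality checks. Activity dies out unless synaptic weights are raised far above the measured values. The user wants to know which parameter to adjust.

Likely cause: The connection probability may be too low, because patching can conceal these synapses even in flawless recordings. ATP and GTP escaping from approaching pipettes are suspected. Rates under 1% can correspond to about 4–5% when measured without nucleotides or by voltage imaging.

Interim fix: Restore the measured weights and set the probability to 0.05 per ordered pair, treating it as probably low. Recompute the predicted block across 0.01–0.15.

Confirmation: Interleave standard and ATP/GTP-free pipette solutions in different slices, matched for age, temperature, subregion and cell separation. Collect about 500 directions each, using minimal pressure and few approaches, and check for rundown. Calculate connections divided by directions tested, then the ratio between solutions, with intervals clustered by animal. A clear rise without nucleotides points to masking. Trace filled pairs before blaming the slicer, since frequent contacts between unresponsive cells argue against severed axons.

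Caution: The effect rests on little evidence, and the mechanism is not established. A model that now bursts does not replace the experimental check.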